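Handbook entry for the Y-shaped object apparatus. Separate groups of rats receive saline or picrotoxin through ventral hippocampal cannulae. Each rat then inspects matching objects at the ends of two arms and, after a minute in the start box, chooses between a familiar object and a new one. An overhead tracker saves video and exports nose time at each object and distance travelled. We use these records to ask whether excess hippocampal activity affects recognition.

1. Pilot the dose in our rats, and lower it if seizure signs appear. The published "subconvulsive" 150 ng per side can produce signs in most animals without aversive stress, and so can 100 ng. Dorsal tolerability does not establish ventral tolerability. Experience elsewhere is mixed, so verify this locally.

2. Have a person watch from infusion until testing ends. Log wet dog shakes, facial twitching, wild running, clonic movements and loss of posture, which typically begin within 5–30 minutes. The tracker can count a rat shaking beside an object as exploring, so its export alone is insufficient. Review the footage for finished cohorts. Ruling out nonconvulsive seizures takes electrophysiology.

3. Set exclusions beforehand, including convulsions and less than 5 seconds of exploration in either phase. Tabulate signs for every infused animal, and plot preference against them, because mildly affected rats remain in the dataset.

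4. Compare the groups on sampling time and locomotion, using distance in place of line crossings. The drug can reduce sampling, and a rat that inspected less may have learned less. Thirty seconds is a rough guide to sufficient exposure, but a group difference above it still matters.

5. Compare (novel − familiar)/(novel + familiar) directly between groups. Follow with the treatment-by-object interaction on raw times and a test for each object, because the ratio hides what changed. Extra familiar exploration points toward forgetting, while reduced novel exploration may mean that novelty has lost salience.

6. Add muscimol inactivation, counterbalanced with the other treatments. Dorsal inactivation can impair recognition after just one minute, so our short delay cannot be assumed to bypass the hippocampus. Ventrally, pilot 250 ng, since 500 ng can have nonspecific effects. Impairment with picrotoxin alone suggests interference with connected regions.

7. Match the claim to the checks. A memory interpretation is strongest when signs are absent and sampling is intact. Otherwise, report impaired novelty preference with those confounds, whose contribution is unknown.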